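Dear student,

A microscopist would naturally assume that a normally shaped platelet pulls normally. Yet mild inhibition of its myosin motor can remove about half the force with hardly any change in appearance. Looking right probably takes far less myosin than pulling hard.

Bee trainers face something similar. A bee taught an odour mixture may put out its proboscis to every ingredient, revealing unequal learning only when they are diluted. Strong cues probably rescue weak memories. In each case, a modest fraction of full function earns full marks.

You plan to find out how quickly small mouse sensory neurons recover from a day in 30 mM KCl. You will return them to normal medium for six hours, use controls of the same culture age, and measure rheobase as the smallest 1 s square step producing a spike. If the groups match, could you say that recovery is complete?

One spike to a sudden input is another cheaply earned pass. A partly restored sodium current, like the weakened motor or memory, may be enough, probably because the step arrives faster than channels inactivate. Indeed, step rheobase often looks normal straight after KCl. You could announce recovery before any had occurred.

Ramp rheobase does rise after this treatment, probably because a gradual approach inactivates channels and exposes the shortage. Give every cell steps and 1 s ramps, with peaks rising in 10 pA increments to 1 nA, sampling at washout, six hours and 24 hours. Count cells that fire only to steps as ramp nonresponders, and keep them in the analysis. Take steps up to four times rheobase, too. Claim recovery when ramp rheobase, the fraction responding and repetitive firing have all returned to control levels.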